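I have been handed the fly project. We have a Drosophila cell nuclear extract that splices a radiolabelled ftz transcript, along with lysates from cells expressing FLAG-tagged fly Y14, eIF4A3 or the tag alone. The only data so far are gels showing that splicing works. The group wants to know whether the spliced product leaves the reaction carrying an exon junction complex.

My instinct is to wash gently, since Y14 holds RNA only through eIF4A3. But MAGOH–Y14 locks eIF4A3 around RNA so firmly that the human complex survives 1% Empigen BB without crosslinking, and either bait recovers mRNA. Gentle washing alone would also let me count eIF4A3 that has merely joined a spliceosome.

I will add each lysate before the two-hour splicing incubation, since these subunits barely exchange later. Then I will halve each reaction and immunoprecipitate in mild buffer, giving one half 1% Empigen throughout binding and washing. After proteinase K and extraction, I will run the RNA beside 12% of input. Recovery is 0.12 × (pulldown − tag-only)/input.

Spliced RNA retained by both baits in Empigen will mean deposition. For a negative control, I need a stalled 3′ splice-site mutant whose first exon is about 15 nucleotides, too short to hold the complex. Empigen should erase its eIF4A3 signal.

The evidence is qualitative and comes from human extracts, so I will compare the halves to see how well the fly complex holds.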